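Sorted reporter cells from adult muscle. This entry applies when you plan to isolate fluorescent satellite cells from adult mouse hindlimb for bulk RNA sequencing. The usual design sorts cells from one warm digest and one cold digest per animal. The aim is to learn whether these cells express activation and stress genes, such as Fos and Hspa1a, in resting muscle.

1. Homogenize a piece of each muscle at dissection. Agreement between digests does not establish native expression: zebrafish larvae transcribe heat shock genes even during cold digestion, and adult muscle may too.
2. Compare the homogenate with unsorted digests. Sorting changes the cell mixture, which confounds abundance comparisons.
3. Before paying for a new protocol, run replicate digests with and without 10 mM 4-thiouridine for 30 minutes in the dark. This tags fresh transcripts. Where feasible, label intact tissue equally long to measure ordinary synthesis.
4. Treat the RNA with iodoacetamide, sequence it, and count T-to-C changes at base quality 20 or above. Mask sites with over 25% mismatches or under ten reads to eliminate false calls.
5. Verify uptake in other genes, since failed labeling mimics a clean result.
6. Flag genes labeled above intact tissue or, lacking that control, those highly labeled and enriched over the homogenate. Try subtracting their labeled molecules, then compare again.
7. If labeling succeeds and your genes remain at intact levels, keep the existing digest.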